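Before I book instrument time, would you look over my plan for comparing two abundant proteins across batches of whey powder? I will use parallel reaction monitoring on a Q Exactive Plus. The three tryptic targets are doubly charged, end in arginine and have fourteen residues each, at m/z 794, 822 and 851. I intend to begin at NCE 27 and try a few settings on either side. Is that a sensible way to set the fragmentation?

Your targets have fourteen residues and lie around m/z 800, so your plan is reasonable. NCE 27 tends to be far too harsh for short, doubly charged, arginine-terminated peptides near m/z 400-460, which cleave readily and usually favor a direct collision energy of 10-12. Yours need considerably more energy, and there is no reason to expect their best signal near the instrument's minimum.

Go ahead with NCE 27 and its neighbors, entered as normalized values. Compare clean fragment areas in whey digest, and keep 27 unless another setting is reproducibly better.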